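A yeast biologist expects a blank colony blot when a methanol-induced gene gets no methanol. Yet strongly secreting Pichia on complex agar can stain fully, probably because a trickle of protein accumulates on the membrane and saturates the stain.

Likewise, stationary cells of the microbe Haloferax can show fluorescent protein spots as often uninduced as induced. Their promoter leaks, and a self-assembling protein probably needs few copies to become visible. In both, a small remainder reads as full activity.

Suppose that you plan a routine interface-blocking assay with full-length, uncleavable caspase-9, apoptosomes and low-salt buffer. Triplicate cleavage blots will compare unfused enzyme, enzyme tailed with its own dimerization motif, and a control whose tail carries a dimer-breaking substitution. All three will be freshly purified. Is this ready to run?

The control is assumed silent, but like those promoters it may merely be turned down, with something amplifying the rest. Here the amplifier is probably tethering, which holds the weakened motif against an intact site. Expect both tails to inhibit, falsely suggesting a fusion artifact.

A dimer-breaking substitution can leave a tail fully inhibitory, and a strongly dimerizing enzyme may bind that tail all the better. Amend the plan first.

1. Build a scrambled tail with unchanged composition and linker, and its contact residues out of register.
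2. Assay all constructs at equal concentrations, counting the point mutant as a weakened competitor.
3. Call the native tail's block specific if the scramble matches unfused enzyme.
4. Revalidate whenever the enzyme form, activator or buffer changes.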